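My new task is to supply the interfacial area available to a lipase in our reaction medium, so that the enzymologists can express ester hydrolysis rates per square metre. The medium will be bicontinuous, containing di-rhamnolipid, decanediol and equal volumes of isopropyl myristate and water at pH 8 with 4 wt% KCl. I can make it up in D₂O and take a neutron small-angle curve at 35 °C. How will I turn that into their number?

The tempting route is to fit the tail with I = Kq⁻⁴exp(−q²t²) and hand over S/V = πφ(1−φ)K/Q, taking Q as the invariant and φ as the oil fraction, one half. But with di-rhamnolipid that area runs roughly 10–50% above what the domain size suggests, and the roughness t is oddly low, even for a handsome fit. Every rate per square metre would inherit my choice of area.

So I start with a Teubner–Strey peak fit for the period d and correlation length ξ, allowing for multiple scattering if the signal is strong. Next I examine q⁴exp(q²t²)I against q. With our salt I expect only remnants of a shoulder at the far end, which lets me quote apparent values. A shoulder across the whole tail would mean quoting none.

Then I compare S/V with 14φ(1−φ)/d. That prefactor comes from ethoxylates, so I cannot substitute the result as the true area or use it to rescale mine.

I will send d and ξ as the structural description, with both area estimates, and have any area-normalised rate marked apparent.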